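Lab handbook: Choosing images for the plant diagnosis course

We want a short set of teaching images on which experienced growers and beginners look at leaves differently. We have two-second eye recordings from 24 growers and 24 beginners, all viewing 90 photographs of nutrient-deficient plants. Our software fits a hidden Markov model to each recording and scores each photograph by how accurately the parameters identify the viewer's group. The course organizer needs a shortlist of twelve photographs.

1. Before ranking anything, fix ten or more seeds and rebuild all models under each, with matching state number and order. Random initialization can change both the leading photographs and overall significance.

2. Obtain cross-validated scores for every photograph and seed. Begin with a single principal component, and fit pooled scaling, component and classifier within training folds to prevent leakage.

3. Within each seed, permute viewers' group labels about 2,000 times and rescore. Expect an average near 50%, and investigate leakage if it is much higher. These permutations cannot replace step 1, because they never change the fits.

4. Give the organizer each seed's mean, median, chance level and p-value. If significance comes and goes, explain that the basis for a shortlist is fragile.

5. If separation holds, favor photographs that score well across seeds. Never use each photograph's best seed, which can make chance performance look useful. Confirm the shortlist with new viewers, since this selection rule is unvalidated.

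6. Examine fixation counts and durations as well, since they may reveal teachable differences that classification misses.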